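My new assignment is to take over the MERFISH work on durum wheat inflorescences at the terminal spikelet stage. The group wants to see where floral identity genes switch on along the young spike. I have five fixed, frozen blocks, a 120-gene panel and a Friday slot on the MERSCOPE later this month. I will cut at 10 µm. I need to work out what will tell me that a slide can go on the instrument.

The data come from fluorescent probes on individual RNAs, imaged over several rounds and decoded into gene identities. So I care about spots showing against background. My instinct would be to wait until the tissue disappears, but young wheat sections like mine remain visible after days of clearing and still decode well. Waiting would only lose me the slot.

Before hybridizing, I'll look at autofluorescence in the DAPI channel, photobleach 3–8 hours in 70% ethanol, and look again without touching the settings. With the gel cast by Tuesday, I can digest for one day at 47 °C in clearing buffer plus proteinase K. On Wednesday I'll switch to enzyme-free clearing buffer at 37 °C. One to four days there is workable, so two fits.

On Friday morning I'll recheck the background and give it 3 more hours of light if it's high. Then I'll stain with DAPI and PolyT and make sure I see nuclei.

A section can look fine and still capture few transcripts, so I'll mount extras and choose afterward. I'm loading on Friday with the spikes in plain sight.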